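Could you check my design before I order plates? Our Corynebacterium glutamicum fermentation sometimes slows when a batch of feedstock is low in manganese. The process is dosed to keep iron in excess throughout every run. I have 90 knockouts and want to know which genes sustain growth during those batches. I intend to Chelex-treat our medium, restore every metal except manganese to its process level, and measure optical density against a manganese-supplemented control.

A hasty redesign that also removed iron would flag genes your fermentation may never need. Iron can hide manganese-sensitive mutants, which matters when the question concerns scarcity of both metals or manganese scarcity in general. Your process always has excess iron, so a mutant rescued by iron is a valid negative.

Go ahead and omit only manganese. Preculture in that medium, then grow each strain with and without manganese. Divide mutant by wild-type optical density, blank-corrected and before the plateau. Follow up ratios that fall below one and recover with manganese.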